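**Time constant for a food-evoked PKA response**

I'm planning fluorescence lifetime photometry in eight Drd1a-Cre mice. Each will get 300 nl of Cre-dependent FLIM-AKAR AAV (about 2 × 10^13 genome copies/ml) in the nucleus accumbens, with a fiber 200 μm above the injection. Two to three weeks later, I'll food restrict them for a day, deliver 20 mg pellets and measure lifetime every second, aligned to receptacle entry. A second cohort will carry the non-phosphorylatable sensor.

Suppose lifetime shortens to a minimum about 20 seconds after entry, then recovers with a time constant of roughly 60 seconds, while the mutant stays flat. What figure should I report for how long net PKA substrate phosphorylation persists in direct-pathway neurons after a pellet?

The sensor's lifetime follows its phosphorylated fraction, which reflects the balance of PKA and phosphatase activity. A flat mutant argues strongly against movement, blood absorption or pH as the source of the response. It cannot control for enzyme loading, however, because it is not a substrate.

Could the active sensor then slow its own recovery? It would have to occupy a substantial share of kinase or phosphatase capacity. Virally expressed sensors typically reach roughly micromolar to low tens of micromolar concentrations, and only part of that pool becomes phosphorylated after a pellet. These neurons are rich in PKA and phosphatases that already handle a much larger combined substrate pool, with DARPP-32 alone present at tens of micromolar. The sensor is also turned over catalytically, and strong phosphatase saturation would tend to give a nearly linear decline rather than an exponential one. A major distortion is therefore unlikely. Comparing recovery with expression across the eight mice would provide a simple check.

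A second question is whether the sensor represents native substrates, since its phosphothreonine binds an internal recognition domain and each native site has its own dephosphorylation rate. This limits extrapolation to a particular protein, but the sensor still responds to the cell's own enzymes, and recovery over a minute is reasonable for this pathway. One-second sampling is easily fast enough to resolve it.

The figure to report is a recovery time constant of about 60 seconds, following a peak about 20 seconds after receptacle entry, described as net PKA phosphorylation measured by FLIM-AKAR in direct-pathway neurons. This corresponds to half recovery about 40 seconds after the peak and 95% recovery about three minutes after it. No correction for sensor load is warranted.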